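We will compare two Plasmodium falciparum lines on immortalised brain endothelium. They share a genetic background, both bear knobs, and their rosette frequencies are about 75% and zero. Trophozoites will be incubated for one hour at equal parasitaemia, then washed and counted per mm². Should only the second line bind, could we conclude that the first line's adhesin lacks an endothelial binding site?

Reviewer's comment. The groups differ in how much surrounds the surface under test. Unequal cover can pass for unequal binding capacity, with the more covered group losing most. Some layers of oat grain, for example, seem to lack the polysaccharide xylan until alkali exposes it, probably by removing acetyl groups.

The first line carries a layer of red cells that probably restricts access to endothelium. Its count may therefore be selectively depressed, and the proposed conclusion would not follow. Nor would purified trophozoites resolve this, as they aggregate together.

Please add an arm in which contact precedes rosette formation. Apply unpurified rings of each line at 5% parasitaemia and 1% haematocrit, without heparin, and allow them to mature overnight. To preserve weak adhesion, wash all arms by gravity, with slides face down in warm, bicarbonate-free RPMI for 30 minutes. The evidence is narrow and laboratories' results conflict, so retain the short assay and add a nonbinding control. If it is missing real adhesion, the ring start should raise only the first line's count, and the bound cells should stain for its rosetting adhesin variant.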